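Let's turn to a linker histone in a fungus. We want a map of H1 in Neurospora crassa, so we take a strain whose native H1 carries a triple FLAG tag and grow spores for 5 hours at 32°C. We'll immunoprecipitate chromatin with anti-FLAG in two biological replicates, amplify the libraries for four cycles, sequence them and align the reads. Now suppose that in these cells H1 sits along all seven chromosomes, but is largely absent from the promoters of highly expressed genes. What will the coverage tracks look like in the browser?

Picture the fragments we pull down. If H1 sits nearly everywhere, almost every stretch of DNA contributes, and our fixed number of reads spreads across the genome. Coverage reports relative occupancy, so even an excellent immunoprecipitation gives us a broad plateau that looks much like input.

Could the promoter gaps get filled in? Highly transcribed regions can turn up nonspecifically in ChIP, and fragments a few hundred bases long blur narrow features. But that background would have to rival the recovery of an abundant chromatin protein with a good tag. We would more likely get shallower, rounder dips than lose them.

Could base composition distort the plateau? Neurospora has very AT-rich centromeres and repeat relics, which amplification can underrepresent. With only four cycles, that bias should be modest. Alongside differences in fragmentation and mapping, it may add some unevenness, but it should not dominate the chromosomes.

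So we expect both replicates to show continuous, fairly even coverage along all seven chromosomes, without prominent discrete peaks. Zooming in, we should see local troughs at the promoters of highly expressed genes, while quiet genes show little or no dip. Averaging around transcription start sites by expression level will make this clearer. A peak caller may find very little, which would not mean the experiment failed. Input and an untagged strain would help us confirm specific recovery and separate H1 depletion from poor recovery of open promoter DNA.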